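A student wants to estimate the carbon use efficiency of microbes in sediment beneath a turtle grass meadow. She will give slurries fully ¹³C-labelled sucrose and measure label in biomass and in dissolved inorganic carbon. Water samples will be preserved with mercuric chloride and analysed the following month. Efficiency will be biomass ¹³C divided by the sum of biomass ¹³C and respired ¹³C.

**1. How could the month's wait distort her efficiency?**

Samples of this kind sometimes show signs of metabolism despite nominally heavy poisoning. Any sucrose respired in storage would enlarge her denominator, making the microbes look less efficient.

**2. What should she collect to check the respiration term?**

At zero and every later time, she should split 5 ml of water. Two millilitres go straight to −20 °C for sucrose analysis by gas chromatography–mass spectrometry. Three go into a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, checked for delivery and mixing. This pairing has seen practical use, although its advantage over poison alone is unmeasured.

**3. Which vials belong in the calculation?**

Each mole of sucrose consumed can supply at most twelve moles of ¹³C. Inorganic ¹³C above natural background therefore cannot exceed 12 × (initial sucrose − remaining sucrose). Passing does not prove good preservation, since label entering biomass and products leaves room under that ceiling. She should exclude and report vials that overshoot beyond measurement error, then calculate efficiency from the rest.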